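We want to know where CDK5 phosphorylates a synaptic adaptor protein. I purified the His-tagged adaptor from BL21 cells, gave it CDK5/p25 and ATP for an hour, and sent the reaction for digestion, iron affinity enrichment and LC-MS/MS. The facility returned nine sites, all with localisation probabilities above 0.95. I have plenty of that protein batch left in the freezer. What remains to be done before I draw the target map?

Protein from bacteria can give convincing phosphosites even when no kinase is added, and they surface in only some runs. High localisation probabilities do not distinguish them from CDK5 products. Thaw your batch and prepare at least three reactions with CDK5 and three with ATP alone. Put all of them through the same digestion, enrichment and MS, injecting controls first. Extract each phosphopeptide's area in every run, and map only sites that consistently exceed the controls by more than replicate scatter. Not every laboratory sees this background, so let your controls show whether you have it.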